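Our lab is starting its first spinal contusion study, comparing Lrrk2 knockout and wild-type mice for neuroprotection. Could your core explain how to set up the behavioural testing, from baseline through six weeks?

Use the Basso Mouse Scale (BMS) as your primary outcome, with a horizontal ladder as the secondary test for mice that recover stepping. Plan on 12 to 15 mice per genotype plus a few shams of each, ideally littermates aged 10 to 14 weeks and balanced for sex. Background strain strongly affects recovery, so separately purchased controls are a weaker comparison. A moderate T9 contusion, around 50 to 60 kdyn on an Infinite Horizon impactor, usually leaves room to see improvement or worsening.

Start two weeks before surgery with several days of handling, then three sessions each in the arena and on the ladder. Record baselines in the final week, including ten minutes of open-field activity, so that existing genotype differences aren't mistaken for protection. Have both raters trained by an experienced scorer, and run a small surgical pilot first.

Score BMS and its subscore on days 1, 3 and 7, then weekly through day 42. Two raters blind to genotype should watch each mouse for four minutes, scoring the hindlimbs separately and averaging them. Keep the arena, floor, lighting and time of day constant, and film every session. Express bladders shortly beforehand, and keep testing at a fixed interval from analgesia, since opioids alter locomotion.

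Run the ladder at weeks two, four and six in mice with frequent plantar stepping, roughly BMS 5 or above. Film three crossings and count hindlimb errors per step. Report how many mice in each group qualified, because testing only the better animals can hide a difference.

Set exclusions beforehand, such as an abnormal impact trace or a day-one BMS above 2 or 3, and apply them blind. Mix genotypes across surgery days, express bladders twice daily until voiding returns, and track weight. Analyse BMS with a mixed model for genotype and time, then perfuse at six weeks and measure spared white matter, since a neuroprotection claim needs tissue evidence too.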